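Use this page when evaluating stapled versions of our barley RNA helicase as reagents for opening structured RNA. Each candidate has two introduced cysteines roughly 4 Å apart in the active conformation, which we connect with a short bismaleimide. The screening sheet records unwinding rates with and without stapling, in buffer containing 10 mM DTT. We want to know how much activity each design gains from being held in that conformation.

Treat every unstapled candidate as already locked until you have titrated reductant against it alongside the stapled protein. Such close cysteines can form a disulfide spontaneously, and the screening buffer may leave it intact. A good design can then appear to gain nothing.

1. Set up for a fast control. Try 10–500 nM enzyme and take readings during the first minute, because late endpoints conceal differences between active samples.

2. Make the stapled reference by reducing thoroughly, removing the reductant and adding bismaleimide at once. Maleimides cannot react with cysteines tied up in a disulfide.

3. Measure unstapled, stapled and wild-type enzyme at 0, 10, 25, 50, 100 and 150 mM freshly dissolved DTT. This is the decisive step. The staple is insensitive to DTT, so slowing of only the unstapled enzyme implicates a disulfide. If everything slows, suspect general inhibition.

4. Plot the unstapled rate divided by the stapled rate. Select the lowest concentration and shortest incubation that reach a low plateau, since harsher treatment adds nothing. Begin with 100 mM DTT, pH 8, for 30–60 minutes at room temperature, although these conditions are unvalidated.

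5. Include the selected concentration in both reactions from start to finish, because desalting or dilution can allow reoxidation. If the assay cannot tolerate it, substitute a single-cysteine variant in the same background. You can also cap the reduced cysteines, using that variant to check whether capping harms activity.

6. Verify the redox state in the final reaction buffer, since rates give only indirect evidence. Quench with acid, alkylate under denaturing conditions, and run mass spectrometry or a nonreducing gel with oxidized and reduced standards.

Allow for needing upwards of 50 mM DTT. That figure rests on a single helicase in an assay normally run at 65 °C, so determine it afresh for each design.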